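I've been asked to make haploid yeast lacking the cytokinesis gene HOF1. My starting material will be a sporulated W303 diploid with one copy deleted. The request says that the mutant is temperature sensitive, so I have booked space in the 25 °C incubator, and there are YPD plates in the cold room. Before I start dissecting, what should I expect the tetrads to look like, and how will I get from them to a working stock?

The detail that matters is that this deletion is in W303. In that background, hof1Δ spores can all die on YPD at 25 °C, although most grow on synthetic glucose medium at the same temperature. If I used the plates in the cold room, I could get two colonies per tetrad, all wild type, and the pattern would look just like that of an essential gene. Why synthetic medium helps is unknown, but I don't need an explanation to choose my plates.

First, I'll check the diploid's nutritional markers and pour synthetic medium with 2% glucose and every supplement its spores could need. A missing supplement would cost me segregants for an unrelated reason.

Second, I'll digest the ascus walls as usual and dissect directly onto those plates. The spores must start there, since moving them later won't help any that have already died on YPD.

Third, I'll incubate at 25 °C and allow up to a week. The incubator booking still matters, because the mutant spores fail at 30 °C and above even on synthetic medium. Finding somewhere cooler for YPD plates would be a poor substitute, as that saves only some of them.

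Fourth, I'll record colony sizes and genotype the survivors. Each tetrad should contain two mutant spores, and I expect most of them to grow into colonies smaller than their wild-type sisters. An occasional gap won't alarm me. I must pick the small colonies and confirm them, since taking only the best-looking ones would probably leave me with wild type.

Finally, I need to think about the stock. Recovered segregants grow extremely slowly on YPD and substantially better on synthetic medium, so I shouldn't drift back to rich plates out of habit. I'll streak the confirmed mutants on supplemented synthetic medium at 25 °C and hand them over with those conditions written on the plate.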